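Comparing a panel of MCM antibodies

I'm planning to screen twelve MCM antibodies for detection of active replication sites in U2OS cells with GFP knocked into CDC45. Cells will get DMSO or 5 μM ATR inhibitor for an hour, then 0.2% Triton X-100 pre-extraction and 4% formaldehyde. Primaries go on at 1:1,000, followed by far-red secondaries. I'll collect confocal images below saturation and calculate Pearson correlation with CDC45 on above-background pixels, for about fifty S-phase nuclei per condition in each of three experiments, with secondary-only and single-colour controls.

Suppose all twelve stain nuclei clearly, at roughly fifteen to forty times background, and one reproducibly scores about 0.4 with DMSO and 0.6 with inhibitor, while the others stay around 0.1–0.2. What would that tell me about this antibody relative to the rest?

Let's start with what we'd expect from an ordinary MCM antibody. Most chromatin-bound MCM sits in inactive double hexamers, whereas CDC45 marks the small fraction in active helicases. Bright staining with a correlation of 0.1–0.2 is therefore reasonable. ATR inhibition fires extra origins, so an antibody that sees active helicases well should track CDC45 better after treatment, as our outlier does.

Now suppose we picked it and were wrong, despite clean controls. Could it simply be brighter? Pearson correlation is unchanged by multiplying intensities, so brightness helps mainly by reducing the share of noise. To drag a true 0.4 down to 0.15, noise would have to supply roughly 85% of the variance in the other antibodies' images. At fifteen to forty times background, without saturation, that is implausible across eleven antibodies. Bleed-through is also a poor explanation, given the spectral separation and single-colour controls.

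What those controls can't see is which protein the primary binds. Cross-reaction with another fork protein could give both the correlation and the inhibitor response. However, it would have to supply much of the signal and happen to localise to forks, whereas most off-target binding would lower the score. A simpler explanation is that MCM epitopes differ in exposure between double hexamers and assembled replisomes. Acute depletion of the target subunit followed by staining would help establish identity, although losing MCM also removes forks, so an immunoblot or peptide competition would be a useful companion.

We can reasonably conclude that this antibody reports active replication sites better than the other eleven under these conditions, most likely because its epitope is relatively more accessible in active helicases. It is the one to take forward. The scores don't show that it binds only active MCM, or that the others are poor MCM antibodies, since they are probably dominated by the inactive pool.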